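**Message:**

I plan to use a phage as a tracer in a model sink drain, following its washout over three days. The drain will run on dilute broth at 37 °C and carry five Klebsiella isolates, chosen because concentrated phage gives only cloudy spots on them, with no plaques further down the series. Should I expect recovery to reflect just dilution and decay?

**Reply:**

Your prediction depends on a negative from a test that demands two things at once. Such a test gives the same blank whichever is lacking. An injured rat scores zero on a rotating rod whether it cannot balance or simply won't try.

A plaque likewise takes both progeny and their timely spread through agar. If an isolate fails only at the second, it could replenish your tracer, and you would overestimate how long the drain retains phage.

Cloudy spots without plaques don't establish that these are non-hosts, so I can't promise simple washout. First grow each isolate to exponential phase, add 0.1 phage per cell, and shake for 24 hours. Compare initial and final cell-free titres on the propagation strain, alongside phage in medium alone. Use duplicates in two separate experiments, and replace any isolate that reproducibly raises the titre beyond assay error. For those remaining, record that no amplification was detected under these conditions.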